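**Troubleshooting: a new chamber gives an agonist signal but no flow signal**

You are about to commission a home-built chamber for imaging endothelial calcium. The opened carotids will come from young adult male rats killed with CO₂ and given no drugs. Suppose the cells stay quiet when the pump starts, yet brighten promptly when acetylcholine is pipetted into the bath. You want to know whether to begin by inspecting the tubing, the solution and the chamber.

Yes, begin there. The same pattern occurs in carotids from rats killed with the pentobarbital product Pentoject, which almost abolishes the flow response while leaving cells responsive to acetylcholine. Your rats receive no pentobarbital or accompanying excipients, and CO₂ leaves flow signalling normal, so ordinary fault-finding applies.

1. **Measure what the pump delivers.** Collect the outflow for two minutes. At 1.5 ml/min you should obtain 3 ml. Correct leaks, kinks and trapped air, since pipetted acetylcholine reaches the cells even when perfusion has failed.
2. **Check the saline.** It should be fresh, at pH 7.4, and contain (mM) 145 NaCl, 4.7 KCl, 2 MOPS, 1.2 NaH₂PO₄, 5 glucose, 2 pyruvate, 0.02 EDTA, 1.17 MgCl₂ and 2 CaCl₂. Missing pyruvate reduces peaks by roughly a quarter, so correct it, but keep looking for the cause of complete silence.
3. **Check the geometry that sets shear.** The artery should lie face down on 200 µm spacers in a channel 1.5 cm wide. A taller or wider gap lowers shear at the same pump rate. Make sure that fluid passes beneath the endothelium and does not simply escape around the mount.
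4. **Inspect the preparation.** Re-pin folded or sagging tissue so that it lies flat and leaves the gap open. The brisk acetylcholine signal makes gross damage or failed loading unlikely.
5. **Keep the usual loading schedule.** Use 5 µM Cal-520/AM with 0.02% Pluronic F-127 and 0.35% DMSO for 30 minutes at 37 °C. Wash, then allow 30 minutes at room temperature.
6. **Record again.** Acquire at 10 Hz during flow and repeat 20 minutes later. Expect calcium to rise once adequate flow reaches the cells.

Keep your present animal procedure, and start with the timed collection at the chamber outlet.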